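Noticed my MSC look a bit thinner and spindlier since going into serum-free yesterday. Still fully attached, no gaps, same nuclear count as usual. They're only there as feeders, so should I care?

No, that sounds like a normal response to serum withdrawal. MSC commonly spread less and become more spindly without serum, and with full attachment, no gaps and the usual nuclear count, I'd go ahead as planned.

Take a quick reference photo and keep the time in serum-free medium consistent between experiments. I'd only revisit it if they start rounding up, lifting or dropping in number, or if the cells they support survive less well than usual. In that case, try fresh, lower-passage feeders and switch the medium just before adding your other cells.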